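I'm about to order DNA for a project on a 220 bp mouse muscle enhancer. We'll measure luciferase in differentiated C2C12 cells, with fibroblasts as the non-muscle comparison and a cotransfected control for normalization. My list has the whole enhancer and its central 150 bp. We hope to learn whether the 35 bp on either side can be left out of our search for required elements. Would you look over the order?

Please add three 220 bp inserts, with the left 35 bp scrambled, the right 35 bp scrambled, and both scrambled. These change the flanking sequence while holding length and base composition steady.

With only your current pair, an active center could persuade you to discard DNA that the whole enhancer uses. The precedent is a nematode reporter. The twk-16 enhancer gives weak, poorly restricted expression after losing both flanks, and none when they are substituted. Whether mammalian enhancers share this behavior is an open question, which the added inserts let you check for yours.

Clone all five identically and test independent plasmid preparations in at least three separate transfections. Compare normalized activity with the whole enhancer in muscle cells and fibroblasts separately, so that you can see a loss of specificity. Ignore differences within replicate variation.

If all five agree, work with the center in this reporter. If shortening and scrambling are similarly harmful, keep the sides. If they conflict, run your search across the intact 220 bp.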